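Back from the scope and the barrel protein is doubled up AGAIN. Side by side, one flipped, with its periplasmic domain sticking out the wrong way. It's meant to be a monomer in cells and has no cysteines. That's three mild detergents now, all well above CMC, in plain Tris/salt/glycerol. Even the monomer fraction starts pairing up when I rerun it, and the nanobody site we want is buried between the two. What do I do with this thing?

My bet is that the barrels pair after extraction, since a flipped partner is unlikely to be native. The monomer re-pairs, so change the conditions before doing more sizing.

1. Mild detergents may leave a sticky hydrophobic face poorly covered. Try LDAO or C8E4, which many barrels tolerate, or add back E. coli lipids.
2. Arginine can limit pairing, probably by weakening nonspecific contacts. Include 200 mM from solubilization through affinity elution (check the flow-through if using nickel). It may not suit your barrel, so compare preps with and without it by blue native PAGE, and omit it at SEC only if the monomer holds.
3. Charged loops may contribute. Compare 150 and 500 mM NaCl, and shift the pH a unit.
4. Concentration favors pairing. Add a twofold excess of nanobody, if available, during solubilization to occupy that face.

Screen aliquots of fresh monomer overnight by analytical SEC, then confirm folding by heat-modifiable gel shift, if your barrel shows one. If pairs persist, reconstitute dilute protein into small nanodiscs with about fivefold excess discs, so each barrel is trapped alone.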